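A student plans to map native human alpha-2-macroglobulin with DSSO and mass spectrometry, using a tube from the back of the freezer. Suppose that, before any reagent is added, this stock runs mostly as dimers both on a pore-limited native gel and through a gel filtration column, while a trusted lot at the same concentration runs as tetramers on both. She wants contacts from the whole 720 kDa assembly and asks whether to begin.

Question 1. When would a dimer band be a poor reason to discard this protein?

It would be a poor reason when the band appears after DSSO treatment of a sound preparation. Treated native alpha-2-macroglobulin partly splits on pore-limited gels yet elutes as a tetramer in size-exclusion chromatography. In that case, one compares it with a solvent-only control and digests the intact peak if enough is recovered.

Question 2. Does that apply to the student's tube?

It does not. Her protein has never met DSSO, so the cross-linker cannot be responsible. The column also agrees with the gel, showing that the stock is mostly dissociated in solution. Since the trusted lot stays intact under the same conditions, the fault lies with her preparation.

Question 3. What should she do?

She should take the dimers at face value. Cross-linking this stock would mainly report on half-molecules, when she needs contacts across the tetramer. She should replace the preparation and carry out the experiment with the trusted lot or another intact one.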